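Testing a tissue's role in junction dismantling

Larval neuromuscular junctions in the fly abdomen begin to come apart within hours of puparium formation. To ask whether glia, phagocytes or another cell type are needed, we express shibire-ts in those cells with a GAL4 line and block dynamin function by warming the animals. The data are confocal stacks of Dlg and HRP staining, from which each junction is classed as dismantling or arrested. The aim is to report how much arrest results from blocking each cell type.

The customary comparison is with UAS-shibire/+ siblings, which conveniently come from the same vial. However, they lack the driver, so anything the driver does is credited to shibire. By itself, repo-GAL4 can leave about 50-70% of junctions postsynaptically arrested at 7 h and 29°C while those siblings look nearly normal. This could be most of an apparent glial requirement.

1. Start driver × UAS-shibire, driver × background and UAS-shibire × background on the same day. When space is tight, test fewer tissues. A postponed driver-only cross is easily forgotten, and the result cannot be read without it.
2. Check a spare driver alone early, so that a replacement is ready. Gliotactin-GAL4 is a candidate for glia. Phagocyte drivers need checking too.
3. Rear at 18°C and move white prepupae of all genotypes to 29°C together, so that heat exposure matches.
4. At 7 h, examine muscle 4 of segment A3. Postsynaptic arrest means that Dlg encircles boutons continuously with no filopodia. Presynaptic arrest means that HRP shows at least two distinct, connected boutons. Tally them separately, since UAS-only animals can show some presynaptic arrest.
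5. Calculate excess arrest = experimental proportion − higher control proportion. Cluster the confidence interval by animal, because junctions share their owner's age and condition. The difference is not the share of dismantling that the tissue performs.
6. If the driver baseline is high, backcross or switch lines. Extra dissections cannot create room beneath a ceiling of 100%.
7. Repeat with an independent driver whose baseline is low, and inspect developmental landmarks, to exclude stock effects and slow development.
8. Image glial processes at 2-5 h, before most withdraw. They can linger in driver-only animals too, so persistence proves neither a shibire effect nor engulfment.

These baselines have not been widely replicated, and their cause is unknown. Measure your own stock instead of borrowing a correction.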